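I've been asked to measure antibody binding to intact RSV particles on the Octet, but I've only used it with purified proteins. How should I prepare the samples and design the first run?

I would capture the virus on the sensor and dip it into antibody, treating the first run as a test of specific binding. Use virus purified through sucrose, exchanged into PBS with 0.1 to 1% BSA, and prepare mock-infected material identically. Omit Tween, which is in standard kinetics buffer and can damage the envelope. Avoid sonication, thaw any frozen stock only once, and confirm that the instrument is approved for live RSV.

If prefusion F matters, harvest and run the same day, since it can largely decay within one to three days at 4 °C. Otherwise, fix it fresh in about 0.05% actual formaldehyde for 12 to 24 hours at room temperature, dialyze into 550 mM NaCl and store at −80 °C. Overfixing destroys epitopes, so titrate for your strain, and verify inactivation separately.

Hydrate streptavidin sensors for 10 minutes, load biotinylated anti-G at 5 to 10 µg/mL, and capture virus at three threefold dilutions for 20 to 30 minutes. At 25 °C and 1,000 rpm, follow with a 5-minute baseline, 5 minutes in 100 nM antibody and 10 minutes of dissociation. Use fresh sensors each time.

Include palivizumab for total F, D25 to check for prefusion F, an isotype control, mock-loaded sensors, and virus-loaded sensors in buffer for drift subtraction. Particles load slowly and can give small or even negative shifts, so judge against the controls.

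Once that works, titrate antibody threefold from 100 nM. Report IgG affinities as apparent, or use Fabs to avoid avidity. If capture is poor, concentrate the virus or try biotinylated wheat germ agglutinin. For a simple yes or no, load your antibody onto anti-Fc sensors and dip into virus.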